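Can a sample spoil the very test that it is taking? Microbiologists screen culture fluids for antimicrobials using bacteria whose fluorescence reports membrane damage. Acidic, lactate-rich fluid can dim and distort that fluorescence, by an unknown mechanism, so real damage may be missed. Neutralising the fluid first restores the reading. Whenever you add the substance of interest, you also add its company.

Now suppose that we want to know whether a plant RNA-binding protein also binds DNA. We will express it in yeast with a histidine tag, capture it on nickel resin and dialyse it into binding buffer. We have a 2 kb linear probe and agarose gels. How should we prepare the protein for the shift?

We are selecting for a tag, so anything clinging to the protein comes too, and such passengers can silence an assay. Our counterpart of the acidic fluid is yeast RNA. The cases share only a pattern: adjusting the buffer's pH is no remedy here, since RNA probably sits on the surface that DNA needs. We might wrongly call the protein RNA-specific.

For yeast this is a suspicion, but bacterial RNA can mask DNA binding even after boiling in SDS, electrophoresis and electro-elution. So split the stock. Digest half with RNases A and T1 for 30 minutes at 37°C, mock-incubate the rest, and titrate both. Masking should show as a stronger shift after digestion. Include DNA with RNase alone, because RNase A can bind DNA. Before believing a weak shift, confirm solubility and check RNA removal by gel and A260/280. If RNA persists or protein precipitates, try anion exchange or on-column washes with 4–8 M urea, followed by refolding.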